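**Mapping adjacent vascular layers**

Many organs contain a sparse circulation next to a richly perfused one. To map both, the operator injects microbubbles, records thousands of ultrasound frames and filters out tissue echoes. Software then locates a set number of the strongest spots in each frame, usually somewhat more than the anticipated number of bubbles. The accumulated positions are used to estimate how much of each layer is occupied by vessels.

A fixed quota can erase the sparse layer while its neighbor looks excellent, probably because clutter and noise outrank weak bubbles. Setting it above the anticipated count does not ensure safety.

Before interpreting an empty layer, repeat the reconstruction with only the quota removed. Connected vessels that stand out against an avascular region reveal a processing loss. Evidence for this effect is limited and qualitative, which makes your own comparison essential.

That diagnostic image contains too many false positions to measure. For quantification, clean the frames first. Align them by phase correlation and apply singular value decomposition to blocks of about 800, cutting at the curve's first inflection. Remove lingering tissue with a high-pass filter near 50 Hz, or lower for slow flow, since it suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency). Subtract a representative avascular region's intensity standard deviation throughout, and split flow directions by temporal frequency sign. Localize each subset without a quota, starting with a 3 × 3 pixel Gaussian. Link by optimal assignment and retain tracks of at least 10 consecutive frames. The avascular region should finish almost blank.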